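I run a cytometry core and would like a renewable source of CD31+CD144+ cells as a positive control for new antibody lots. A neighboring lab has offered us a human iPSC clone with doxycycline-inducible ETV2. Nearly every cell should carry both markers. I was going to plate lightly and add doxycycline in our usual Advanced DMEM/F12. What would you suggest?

Use plain, insulin-free DMEM/F12. The Advanced formulation contains insulin, which lowers purity, and would leave roughly two thirds of your cells unconverted. Seed heavily, at 1–3 million per six-well well, on Matrigel in mTeSR with 10 µM Y-27632. The next day, once nearly confluent, rinse and begin daily feeds of the plain medium with 1 µg/mL doxycycline and no supplements. At 72 hours, expect over 95% double-positive cells, though fewer cells than you seeded. Clones may vary, so verify yours across three runs with antibodies you already trust.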